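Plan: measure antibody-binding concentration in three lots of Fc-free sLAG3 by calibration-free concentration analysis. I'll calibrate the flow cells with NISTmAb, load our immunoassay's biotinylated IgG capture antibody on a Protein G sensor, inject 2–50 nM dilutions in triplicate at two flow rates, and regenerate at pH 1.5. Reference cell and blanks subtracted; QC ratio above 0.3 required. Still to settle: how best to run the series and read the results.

I need binding to be at least partly limited by transport, since the concentration comes from how the initial slope changes with flow. That calls for a dense antibody surface, which Protein G should provide, and Fc-free sLAG3 should not bind the Protein G itself.

Could biotinylation spoil the capture? It would have to block the Protein G sites on much of the antibody, which is unlikely with ordinary labelling and would be obvious from the loading response. Regeneration at pH 1.5 removes the antibody along with the analyte, so I must reload each cycle, but that also means acid-damaged antibody never gets reused. Matched blanks should handle slow antibody loss.

My other concern is the conversion from slope to molarity. NISTmAb calibrates the flow cell, but I still need the molecular weight and diffusion coefficient of sLAG3 itself, allowing for glycosylation and oligomeric state. A 10% error in diffusion coefficient gives roughly a 7% concentration error, and it cancels between lots with similar size distributions. Only substantial differences in aggregation would upset the comparison.

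I would therefore go ahead. In each cycle I would load the antibody to the same high level, roughly a few thousand response units, leave the reference cell unloaded, let the baseline settle, inject for about 36 seconds and regenerate. I would use 5 and 100 µL/min, with blanks at both rates, and interleave the lots after a few start-up cycles. I would fit the early, linear slopes from both flow rates together, keeping dilutions with a QC ratio above 0.3 and a slow-flow slope above roughly 0.3 RU/s. The weakest may lack signal and the strongest may curve, but the accepted dilutions should give the same stock concentration. I would report that as each lot's capture-antibody-binding concentration, which will probably be below its total protein concentration.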